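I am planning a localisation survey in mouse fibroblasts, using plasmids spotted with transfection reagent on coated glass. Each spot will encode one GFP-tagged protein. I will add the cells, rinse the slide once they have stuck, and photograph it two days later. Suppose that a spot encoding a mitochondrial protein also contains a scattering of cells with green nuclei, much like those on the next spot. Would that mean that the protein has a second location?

I couldn't conclude that, because those cells might be expressing the next spot's plasmid. With HEK293 cells on lentivirus dried over fibronectin islands on polyacrylamide, rinsing before seeding or after attachment increases mixing between islands. My cells, vector and surface all differ, so my rinse is a risk that I need to test.

I'll print replicate slides in one run, alternating red and green plasmids and leaving some positions without DNA. One set will stay in its seeding medium unrinsed, one will be rinsed before seeding, and one after attachment. At two to three days I'll score the fractions of wrong-colour cells on plasmid spots and fluorescent cells on blanks.

An increase with the early rinse would point to displaced plasmid. An increase with the later one could be plasmid or cells. Similarly low fractions would mean no detectable rinse problem, while high fractions throughout would suggest printing carry-over, plasmid release or wandering cells.

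I'll keep the rinse only if it beats the unrinsed slides, and transfect that protein alone before claiming a nuclear location.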